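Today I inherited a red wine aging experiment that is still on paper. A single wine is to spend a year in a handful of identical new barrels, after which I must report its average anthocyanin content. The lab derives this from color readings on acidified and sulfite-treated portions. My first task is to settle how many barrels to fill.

An average from a handful of barrels could miss badly. Polymerization makes this assay's result a small difference between larger readings, so I should allow for a between-barrel coefficient of variation (CV) of 30–50%, however uniform the color. Solving n = (t × CV/15)², with n − 1 degrees of freedom, can mean dozens of barrels for ±15% at 95% confidence. HPLC or the pH-differential assay might give 3–10%, although that advantage is unexplained and weakly established. I will first compare assays on the same year-old barrel samples, then size from my own CV.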